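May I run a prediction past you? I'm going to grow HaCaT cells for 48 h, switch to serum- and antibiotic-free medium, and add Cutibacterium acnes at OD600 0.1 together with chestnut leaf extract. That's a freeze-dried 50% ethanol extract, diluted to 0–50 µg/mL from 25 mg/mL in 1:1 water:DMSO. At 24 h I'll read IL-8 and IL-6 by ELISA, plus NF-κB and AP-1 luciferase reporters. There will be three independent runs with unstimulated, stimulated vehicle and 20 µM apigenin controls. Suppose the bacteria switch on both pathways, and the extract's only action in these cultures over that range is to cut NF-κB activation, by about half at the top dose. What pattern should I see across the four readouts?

You should see NF-κB luciferase fall with dose to about half the stimulated vehicle response, AP-1 stay elevated, and both IL-8 and IL-6 decline partially.

Both cytokine promoters use NF-κB, but AP-1 and the remaining NF-κB activity will keep driving them, so I'd expect levels above unstimulated, and not necessarily exactly halved. Could dying keratinocytes mimic this? That would need a second action of the extract, which your premise excludes, and the top dose brings only 0.1% DMSO, matched by your vehicle control. Cell loss would also pull AP-1 down with everything else. So three readouts fall while AP-1 holds steady, as selective NF-κB inhibition predicts.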